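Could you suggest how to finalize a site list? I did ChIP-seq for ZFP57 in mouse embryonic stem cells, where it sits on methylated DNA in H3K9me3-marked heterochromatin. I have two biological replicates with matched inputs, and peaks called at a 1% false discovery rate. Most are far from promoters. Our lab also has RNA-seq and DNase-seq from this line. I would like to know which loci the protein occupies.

Go ahead with your called peaks. Remove blacklisted regions, keep peaks supported by both replicates, and confirm a random handful by qPCR in fresh ChIPs.

For a factor that occupies open chromatin, I would also require overlap with DNase-sensitive regions, because significant peaks outside them tend to be distal and to fail validation. Your protein, however, binds within heterochromatin. A closed site is just what you should expect, so it casts no doubt on a peak. Requiring accessibility would discard the very loci you want. Use the DNase data only as annotation.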